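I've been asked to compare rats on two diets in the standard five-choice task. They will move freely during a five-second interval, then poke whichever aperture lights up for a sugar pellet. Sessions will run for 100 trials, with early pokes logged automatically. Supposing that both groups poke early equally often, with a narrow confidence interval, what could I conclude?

My count registers an action only when it reaches its destination. Measures like that can make groups look alike when they differ in attempts abandoned along the way, so I should ask whether I'd be throwing away a recorded earlier step.

I would be if the rats had to keep their snouts in a port until the cue. There, pulling out and returning breaks the hold without producing an early reward-port entry, and counting only entries can hide an impairment.

But these rats can wander as they please. With no position to maintain, there is no hold to break, and turning or pacing is legitimate waiting. The early poke is the first act that violates the rule.

I'll calculate the usual percentage of premature responses for each rat and report the group difference with its interval. I could conclude that diet made little or no difference to premature responding in this task.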